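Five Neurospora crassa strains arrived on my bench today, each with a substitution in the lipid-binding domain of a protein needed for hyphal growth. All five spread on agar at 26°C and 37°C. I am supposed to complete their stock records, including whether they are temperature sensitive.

For now, I can only write that they grow at those two temperatures. Yeast lipid-pocket mutants can stall at 35°C and recover at 37°C, perhaps helped by a heat-driven rise in PI(4,5)P2. That evidence is narrow and may not extend to molds, so I will check. I will grow all five beside wild type at verified temperatures of 26, 30, 35, and 37°C, repeat any dip, and record each result. Any future mutant hunt will include 35°C from the outset, before we discard anything.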